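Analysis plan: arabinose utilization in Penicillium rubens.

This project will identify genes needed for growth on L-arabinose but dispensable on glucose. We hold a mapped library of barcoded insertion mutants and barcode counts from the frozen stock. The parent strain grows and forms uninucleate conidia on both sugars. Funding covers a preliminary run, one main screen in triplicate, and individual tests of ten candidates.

A quick ranking from shaken mycelium could mistake chance depletion for arabinose dependence, because such replicates may correlate at only about 0.1. We will therefore measure new conidia from agar, planning for about 0.6.

**Samples.** One fresh spore suspension will supply the baseline and inoculate minimal plates containing 1% arabinose or 1% glucose. Each replicate's mature conidia will be mixed before extraction.

**Checkpoint.** The advantage of plates is not established for Penicillium. The preliminary run must show both agreement between replicates and loss of known arabinose mutants, since controls alone can pass amid noise.

**Scoring.** Eligible insertions will lie within the central 90% of coding sequence, with at least three reads per barcode and twenty per gene across compared samples. Gene fitness will be the mean log2 ratio of final to reference barcode proportions.

**Decisions.** Hits must have fitness below −1.5 and fitness/standard error below −3 against both baseline and glucose, which excludes generally poor sporulators. Genes supported by several insertions will be retested first. Unscored genes will be reported as untested.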